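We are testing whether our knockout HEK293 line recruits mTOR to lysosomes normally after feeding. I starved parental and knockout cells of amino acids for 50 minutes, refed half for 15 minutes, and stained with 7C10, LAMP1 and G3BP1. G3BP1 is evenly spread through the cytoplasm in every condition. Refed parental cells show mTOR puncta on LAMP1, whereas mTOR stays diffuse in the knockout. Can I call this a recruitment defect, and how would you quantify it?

Yes, provided it holds up on quantification, and your present stain is suitable. Antibody choice becomes a concern when cells contain stress granules, as after arsenite, and you want to account for mTOR there too. 7C10 can miss that population, which calls for another antibody on a parallel coverslip. Your G3BP1 is diffuse throughout, so there are no granules to examine, and lysosomal recruitment is exactly what 7C10 reports well.

Acquire all four groups with identical, nonsaturating settings. Build a mask from LAMP1 without looking at the mTOR channel. After subtracting background, divide mean 7C10 intensity inside the mask by the mean in nearby cytoplasm for each cell. Average the cells within each independent experiment, then compare the increase on refeeding between the two lines.

The parental ratio should rise with amino acids, and a smaller or absent rise in the knockout supports a recruitment defect. Use mTOR knockdown as the usual specificity control, and re-express the deleted gene to check that recruitment returns. State the conclusion in terms of lysosomal mTOR.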